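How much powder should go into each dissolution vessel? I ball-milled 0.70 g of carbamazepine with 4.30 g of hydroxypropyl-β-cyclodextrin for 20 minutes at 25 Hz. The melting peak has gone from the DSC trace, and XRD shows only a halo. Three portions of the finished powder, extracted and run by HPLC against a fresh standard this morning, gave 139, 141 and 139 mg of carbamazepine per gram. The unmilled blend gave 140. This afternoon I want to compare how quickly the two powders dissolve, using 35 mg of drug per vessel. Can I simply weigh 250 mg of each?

Yes, 250 mg of each is right.

Weighing by the recipe goes wrong when milling destroys part of the drug. Ball impacts produce local heat and shear even in a cooled jar, and a low-melting, fragile compound such as lipoic acid can lose a large share of its content. DSC and XRD give no warning, because destroyed drug stops giving crystal signals just as complexed drug does. The vessel is then underdosed, and complete dissolution looks incomplete.

Your HPLC figures were measured on the finished powder, however, and they match both the recipe and the unmilled blend. The carbamazepine has survived and is evenly distributed, so carry on as planned.

1. Use the nominal loading, which is 0.70 g divided by 5.00 g, or 14%. Your measured average is within 1% of that value.
2. Divide the dose by the loading. For 35 mg at 0.14, you need 250 mg of powder.
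3. Run both powders in replicate vessels with the same medium, volume, temperature and stirring speed. Choose a volume that can comfortably dissolve the whole dose.
4. Sample at fixed times, with several early points, since amorphous powders can dissolve within minutes. Filter each sample and measure its concentration.
5. Multiply concentration by vessel volume, add back the drug removed in earlier samples, and plot the result as a percentage of 35 mg.
6. Finish with the usual mass balance, checking that dissolved drug and any residue total about 35 mg.

If the curves differ, you can read that as a real difference in dissolution, because both powders supplied the same dose. When you write it up, describe the milled powder as amorphous. Your DSC and XRD results support that description, although they do not by themselves prove that the drug sits inside the cyclodextrin cavity.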